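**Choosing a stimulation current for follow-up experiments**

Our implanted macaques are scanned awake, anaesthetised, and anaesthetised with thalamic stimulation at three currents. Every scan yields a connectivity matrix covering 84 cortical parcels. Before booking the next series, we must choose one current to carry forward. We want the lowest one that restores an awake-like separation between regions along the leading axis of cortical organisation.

With only 84 parcels, default gradient settings retain about eight connections each. These settings can overlook re-expansion, so you could reject an effective current.

1. Commit beforehand to cosine affinity at 10% density, so that results cannot steer the choice.
2. Recompute first-gradient range (maximum minus minimum) with normalized angle at 10%, 50% and 90%, because kernel and density affect detection. Alpha barely does, so keep 0.5.
3. Compare currents within each setting and report every effect size. Favour a current whose recovery agrees in direction throughout, because evidence for any single pipeline is limited.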